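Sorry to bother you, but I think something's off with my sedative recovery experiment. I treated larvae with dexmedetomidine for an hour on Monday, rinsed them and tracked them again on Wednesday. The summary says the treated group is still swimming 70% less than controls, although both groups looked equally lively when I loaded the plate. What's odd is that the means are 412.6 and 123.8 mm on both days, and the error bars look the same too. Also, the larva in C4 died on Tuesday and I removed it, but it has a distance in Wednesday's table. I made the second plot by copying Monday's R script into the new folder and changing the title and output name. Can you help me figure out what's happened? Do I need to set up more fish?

Your copied script is almost certainly still reading Monday's data, so don't set up more fish yet. That would explain both the identical means and the distance for the missing larva.

Look at the line that imports the data, and at any setwd() call, for a path to Monday's folder. Point it to Wednesday's export, restart R with an empty workspace and run the whole script. The restart matters because a failed import can leave Monday's data in memory. If the script uses just a filename, check getwd(), since opening a copied script doesn't necessarily change the working directory.

If the path is right, open Wednesday's raw export and check its acquisition date and well C4, which should show little or no movement. If it matches Monday's, the old file was copied or exported again, so export afresh from Wednesday's session or retrack the video. You only need to repeat the experiment if that recording was never saved.

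When you rerun it, exclude C4 explicitly so that the empty well doesn't count as a motionless larva, and record the death with its treatment group. It also helps to have the script print the input path in the plot caption, which makes this mix-up easy to spot.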